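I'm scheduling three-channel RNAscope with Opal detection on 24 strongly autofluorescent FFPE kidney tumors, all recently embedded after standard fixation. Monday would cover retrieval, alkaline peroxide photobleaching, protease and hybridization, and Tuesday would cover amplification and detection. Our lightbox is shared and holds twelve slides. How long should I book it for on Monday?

Block age is the usual worry, but yours are recent. What catches my eye is a harsh treatment scheduled early, apparently to spare the detection reagents. Signals already held in place often outlast such processing. Tuberculosis bacteria, for instance, keep their viability stains through formaldehyde fixation, although nobody knows exactly why.

Your assembled amplification trees likewise need less protection than you might think: on limited evidence, they give countable spots after bleaching. Bleaching before hybridization impairs staining, probably by degrading RNA, so Monday's slot would leave you undercounting.

Book Tuesday instead, after AMP3 and before the first HRP reagent and dye. Allow two 30-minute runs plus handling, each in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS, followed by thorough water and wash buffer rinses. Beforehand, check on spare sections that PPIB counts hold against unbleached neighbors.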